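When two routes lead to one result, closing either can persuade you that it never mattered. I'd like you to have two examples in mind as you begin.

The antimalarial fosmidomycin shuts down the parasite's production of isoprenoids, a family of essential lipids. Given human plasma, the parasite borrows a usable alternative, probably geranylgeraniol, and tolerates more drug. Growth alone understates how hard production has been hit.

Many lamins, the proteins that mesh together beneath the nuclear membrane, also carry a greasy tail that sticks to it. Spoil the meshing and the tail can keep them in position, giving a reassuring picture of a defective protein. Now to your proposal.

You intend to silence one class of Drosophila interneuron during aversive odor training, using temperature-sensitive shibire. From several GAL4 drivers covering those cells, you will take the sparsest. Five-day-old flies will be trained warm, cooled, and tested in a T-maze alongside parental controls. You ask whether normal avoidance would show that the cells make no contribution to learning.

You too would close one route and inspect only the destination, which any open route could reach. Avoidance is your parasite growth, and unsilenced neurons could be your borrowed lipid or sticky tail. You might thus reject cells that ordinarily participate. Unlike those researchers, you have no named alternative to remove, so you must work backwards from a larger block.

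For your flies this is just a suspicion, prompted by worms. In C. elegans, silencing AIA neurons with specific HisCl1 drivers preserves aversive butanone learning, probably because others compensate. A broad gcy-28d line nearly abolishes it, and knocking down HisCl1 in AIA restores it.

Please keep your broader drivers and test them beside the sparse one. If one impairs learning while sparing smell and movement, express the GAL4 inhibitor GAL80 in your candidate cells, confirm that only they lose expression, and ask whether the flies learn again.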